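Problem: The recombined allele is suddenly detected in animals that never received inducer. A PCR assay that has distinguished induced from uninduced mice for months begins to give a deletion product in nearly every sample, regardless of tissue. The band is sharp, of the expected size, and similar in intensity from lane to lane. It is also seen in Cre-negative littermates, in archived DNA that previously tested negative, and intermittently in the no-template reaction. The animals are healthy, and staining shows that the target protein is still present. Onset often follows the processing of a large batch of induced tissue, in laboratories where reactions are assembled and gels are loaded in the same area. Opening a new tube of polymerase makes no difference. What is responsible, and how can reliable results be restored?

The cause is carryover of deletion amplicon from earlier PCRs, spread from the gel area into pipettes or shared reagents. Leaky Cre cannot explain bands in Cre-negative animals or no-template reactions.

- Replace water, buffer, primers, dNTPs and lysis solutions together, and store them as small aliquots.
- Assemble reactions in a separate area with dedicated pipettes, coats and filter tips, and never open amplified tubes there.
- Clean surfaces with fresh 10% bleach, then water, since ethanol does not destroy DNA.
- Extract fresh samples, because archived DNA may now be contaminated.

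Resume when about eight no-template reactions, an extraction blank and Cre-negative DNA stay clear while a positive control amplifies, then repeat everything tested since onset. If contamination persists, move the primers outside the old amplicon so it cannot serve as template.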